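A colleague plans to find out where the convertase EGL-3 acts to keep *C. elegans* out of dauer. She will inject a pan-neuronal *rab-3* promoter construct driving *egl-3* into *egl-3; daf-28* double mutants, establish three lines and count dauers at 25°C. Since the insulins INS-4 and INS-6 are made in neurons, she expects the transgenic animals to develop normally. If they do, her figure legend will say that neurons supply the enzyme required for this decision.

The background and temperature are right, but the legend would outrun the experiment. In this assay, intestinal EGL-3 also reverses most of the defect. Even a construct aimed at muscle, which normally lacks the enzyme, rescues partly. Her reasoning could therefore credit whichever tissue she happened to try first.

The most useful change is to add intestinal and muscle constructs. Each construct should carry a co-transcribed fluorescent reporter, and she should score two or three lines of each against their non-transgenic siblings. Muscle cannot be assumed to be a negative control. Convertase rescue results vary between labs, and full rescue from just one cell group is ordinary, so she needs to see her own pattern.

If only neurons work, they become her candidate site. If several constructs work, each is sufficient. To identify the normal supplier, she should first try removing native EGL-3 tissue by tissue, alongside single-copy rescue. That approach is unproven in this assay, and redundant sources could hide a loss. I would approve the expanded plan, with the legend limited to sufficiency.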